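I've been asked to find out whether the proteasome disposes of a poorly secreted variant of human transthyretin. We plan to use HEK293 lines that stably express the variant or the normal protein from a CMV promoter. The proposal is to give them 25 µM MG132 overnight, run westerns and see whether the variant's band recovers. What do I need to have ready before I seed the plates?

Above all, I need extra wells for RNA. The proposal assumes that CMV keeps synthesis constant, and that can fail. In chicken LMH cells making serum amyloid A from this promoter, 50 µM MG132 for 24 hours lowers the transgene's mRNA and sharply depletes the protein in both cells and medium. The cause is unsettled, and the effect is unproven in HEK293 cells or with transthyretin, so I'll start by checking my own lines.

First, I'll seed matched protein and RNA wells for every line and treatment, including DMSO controls.

Second, I'll count viable cells at harvest and blot both lysate and medium, so that a change in secretion doesn't pass for a change in degradation. I'll also probe for polyubiquitin to confirm that the drug worked.

Third, I'll treat the RNA with DNase and run RT-qPCR for the transgene at equal RNA input. With ΔCt as transgene Ct minus reference Ct, the level relative to DMSO is 2^−(ΔCt treated − ΔCt DMSO), assuming near-perfect amplification. I'll read the raw reference Ct values too, since normalising could conceal a shared decline. A steady endogenous transcript won't do as a substitute, because NF-κB mRNA holds level against GAPDH in those LMH cells while the transgene's falls.

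Fourth, if mRNA or viability drops, I'll try 1–10 µM for 2–8 hours, relying on the lysate and looking for polyubiquitin accumulation with both preserved. That window may not exist. Epoxomicin is also worth a try, with the same RNA measurement.

If the proteasome is inhibited, the cells are healthy and the transcript is steady, I'll read the bands as usual. If transcript and protein fall together, the blot can't answer the question either way, and I'll measure turnover with a short chase. I'm doubling the plates and ordering transgene primers today.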